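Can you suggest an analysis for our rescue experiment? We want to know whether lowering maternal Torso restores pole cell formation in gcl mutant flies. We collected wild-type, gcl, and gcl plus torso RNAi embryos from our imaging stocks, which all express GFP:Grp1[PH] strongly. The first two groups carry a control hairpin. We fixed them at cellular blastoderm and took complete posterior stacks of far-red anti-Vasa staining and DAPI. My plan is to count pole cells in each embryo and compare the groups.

Go ahead and count them. The sensor in your stocks causes trouble when its fluorescence is used to judge PIP3 after Torso is reduced. It can keep a broad polar glow, perhaps by attaching to other lipids, and that question requires bud-by-bud membrane-to-cytoplasm ratios from movies aligned on cycle 10 metaphase. Your outcome is the number of Vasa-positive cells, recorded in a separate channel. Where the GFP sits does not enter the measurement, and fixed embryos at one stage will serve well.

1. Code the file names so that whoever scores them cannot tell the genotype.
2. Use DAPI and morphology to confirm the stage. Exclude damaged, unfertilized or incompletely imaged embryos by rules set beforehand.
3. Work through each stack, marking every rounded cell that has a nucleus surrounded by Vasa-positive cytoplasm. Follow it through neighboring slices so that you count it once. A projection can merge cells that lie above one another.
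4. Record one total per embryo and keep the zeros, which are an important part of the gcl phenotype. Have a colleague recount a subset.
5. Plot every embryo with the group medians, marking independent collections so that you can see whether they agree.
6. Make gcl against gcl plus torso RNAi your main comparison, using a Mann–Whitney test that allows for ties. Also report the fraction of embryos with any pole cells, and show wild type to indicate how complete the recovery is.

Confirm the knockdown as you would for any RNAi experiment, ideally repeating it with a second hairpin. All three groups share the sensor, so they are matched in that respect. Higher counts after knockdown would support the conclusion that lowering Torso restores pole cell formation in gcl embryos.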